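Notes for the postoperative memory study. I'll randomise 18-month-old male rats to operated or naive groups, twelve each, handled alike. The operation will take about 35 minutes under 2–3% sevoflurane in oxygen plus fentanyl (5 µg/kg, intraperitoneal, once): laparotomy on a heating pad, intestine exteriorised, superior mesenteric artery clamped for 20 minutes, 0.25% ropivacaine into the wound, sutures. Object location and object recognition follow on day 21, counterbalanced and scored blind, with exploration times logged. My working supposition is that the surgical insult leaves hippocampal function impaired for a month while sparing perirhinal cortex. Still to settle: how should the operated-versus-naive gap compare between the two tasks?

If this study misled me despite clean controls, where would the error have entered? The naive rats receive neither sevoflurane nor fentanyl, so I could blame surgery for a lasting drug effect. Aged brains can be sensitive to anaesthesia, but persistent deficits are mainly a concern after hours of exposure or repeated doses. Here, 35 minutes with warming and oxygen, plus one small fentanyl dose, would have to impair memory three weeks later. That seems unlikely beside the inflammation from laparotomy and intestinal ischaemia. Strictly, I am measuring the whole procedure, but the drugs are unlikely to change the pattern.

Could operated rats simply explore less and so learn the objects poorly? By day 21, pain and sickness should have largely resolved after a 20-minute clamp. A substantial reduction would also show in my logged exploration times and would tend to affect both tasks.

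That leaves the distinction between the tasks themselves. Detecting a moved object depends strongly on the hippocampus, whereas recognising a new object, particularly at short delays, relies mainly on perirhinal cortex. Day 21 falls within my supposed month of impairment.

I therefore expect a clearly larger operated-versus-naive gap in object location. Operated rats should show a weaker preference for the moved object, possibly near chance, while both groups prefer the novel object about equally. I would test the group-by-task interaction on discrimination indices, confirming that naive rats perform above chance on both tasks.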